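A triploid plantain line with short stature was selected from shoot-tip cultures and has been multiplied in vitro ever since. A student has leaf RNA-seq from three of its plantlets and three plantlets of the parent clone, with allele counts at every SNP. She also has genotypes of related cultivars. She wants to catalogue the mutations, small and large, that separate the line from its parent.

**1. Should she keep only differences found in all three plantlets?**

For point markers, yes. These should also be absent from the parent and related cultivars, and validated in independent plants. Ideally, the replicates come from different batches.

For large deletions, no. Plantlets of one line can carry different deletions or different mixtures of cell lineages. One intact plantlet would veto even the deletion that most of the line carries. Pooling also fails, because equal reads from a deleted and an intact sample put the lost allele near 1/6, which still looks heterozygous.

**2. How should she find large events?**

She should select sites heterozygous in every parental replicate, starting with depth above 10 and more than five reads per allele. She then compares each short plantlet separately with that baseline, plotting allele losses along chromosomes at well-covered sites. Agreement among neighboring genes supplies the evidence, so she inspects both broad windows and runs of a few genes. Background comes from comparing parental samples, since differences among the short plantlets may be real.

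Within each run, she restores sites removed by SNP-cluster filters. A one-copy deletion leaves fewer heterozygous sites and moves them from 1/3 or 2/3 to 1/2. Partial loss counts too: if a proportion f of cells carries the deletion, an allele unique to that copy sits at roughly (1−f)/(3−f). She labels regions as shared or sample-specific and keeps both.

**3. A region appears in only one plantlet. Is it rare in the line?**

Three plantlets cannot tell her. She should sequence a couple of its sites in genomic DNA to exclude allele-specific expression, then genotype dozens of plantlets and several organs per plant alongside parental controls. Leaves may show partial loss where roots show nearly complete loss. DNA depth or digital PCR must confirm copy number. Even then, boundaries are approximate, unexpressed and homozygous regions remain unseen, and the cause of short stature is unproven.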